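An established stock may lack machinery that nobody has checked, and its shortcoming can be mistaken for a property of whatever is put into it.

For example, some cultured fly cells move clock proteins into the nucleus sluggishly, probably because a transport factor is scarce. The lag can be credited to the proteins themselves, and could hide real differences between variants.

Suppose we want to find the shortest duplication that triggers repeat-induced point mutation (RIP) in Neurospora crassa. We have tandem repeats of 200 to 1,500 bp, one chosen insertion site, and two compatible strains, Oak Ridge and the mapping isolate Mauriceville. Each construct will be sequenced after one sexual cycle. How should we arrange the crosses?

Again, an insert is being judged through machinery that its host is presumed to have.

| Part | Fly cells | Fungus |
|---|---|---|
| Subject | Clock proteins | Repeat length |
| Trusted host | Cell subline | Wild-type parent |
| Required activity | Nuclear import | RIP |
| Misreading | The lag is a timer | The repeat is too short |

A deficient host would thus push the apparent threshold upwards.

**What must be known:** Mauriceville is largely RIP-deficient, probably owing to its rid mutation. It gains roughly 5 mutations per cycle, versus 135 in proficient strains, so its constructs would probably escape. Although the fly cells can be supplemented, a proficient mate does not rescue this genome.

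**What to do:** Check rid in both parents, and confirm activity in a pilot cross, scoring each genome separately. Place every construct in the same proven background, here Oak Ridge once verified, and use only proficient carriers to estimate the threshold.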